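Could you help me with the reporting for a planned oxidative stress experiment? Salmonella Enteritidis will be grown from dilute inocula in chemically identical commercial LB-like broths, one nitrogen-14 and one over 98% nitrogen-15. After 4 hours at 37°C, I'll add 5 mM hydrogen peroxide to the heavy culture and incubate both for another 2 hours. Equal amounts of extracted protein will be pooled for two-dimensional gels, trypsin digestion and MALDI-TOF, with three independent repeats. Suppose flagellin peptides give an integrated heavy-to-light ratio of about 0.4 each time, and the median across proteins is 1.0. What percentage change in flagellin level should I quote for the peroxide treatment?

A heavy-to-light ratio of 0.4 means that the peroxide-treated culture has 40% as much flagellin as the control, which is a decrease of about 60%, or 2.5-fold. The median of 1.0 indicates balanced pooling, so normalising leaves that figure unchanged.

Because peroxide always goes into the heavy culture, an effect of the labelling medium would be counted as an effect of treatment. For that to undo the result, nitrogen-15 or its broth would have to change flagellin substantially relative to other proteins. Flagellin does respond to nutrients and growth phase, so different broth recipes could matter. Yours are chemically identical, however, and the isotope itself has only slight effects on bacterial growth, far too small to be a plausible cause of a 2.5-fold change in this protein. By comparison, 5 mM peroxide is a substantial stress.

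The labelling should also be essentially complete, since growth from a dilute inoculum leaves very little of the original light protein. Integrating the isotope envelopes accommodates the small residual nitrogen-14 content, and a general shortfall in heavy signal would have lowered the median too.

The straightforward reading holds. Quote it as “Flagellin abundance, relative to total extracted protein, was approximately 60% lower after 2 hours in 5 mM hydrogen peroxide than in the untreated control (heavy-to-light ratio 0.4, three independent experiments),” and add the standard deviation from your repeats.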